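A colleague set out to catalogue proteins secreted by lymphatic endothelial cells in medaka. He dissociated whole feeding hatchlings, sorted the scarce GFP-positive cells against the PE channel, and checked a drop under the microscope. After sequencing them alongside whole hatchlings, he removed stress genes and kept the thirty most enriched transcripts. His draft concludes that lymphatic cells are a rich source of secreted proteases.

Review: Check whether those proteases are trypsin, elastase and chymotrypsinogen. If so, suspect co-sorted pancreas. Autofluorescence or weak reporter activity can carry digestive cells past both checks, and their massively expressed, exclusive transcripts can beat genuine lymphatic genes. Evidence for this comes from zebrafish, so test it in medaka by in situ hybridization on intact hatchlings.

Meanwhile, withhold the conclusion and flag everything that rises and falls with those enzymes between samples. Replace the thirty-gene cutoff with one reaching the known lymphatic markers, then stain for candidates across that wider range.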